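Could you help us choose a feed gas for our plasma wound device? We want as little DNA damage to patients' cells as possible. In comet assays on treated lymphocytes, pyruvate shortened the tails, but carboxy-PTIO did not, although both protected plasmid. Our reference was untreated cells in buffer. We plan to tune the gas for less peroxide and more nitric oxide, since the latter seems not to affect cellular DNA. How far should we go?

Retuning now could increase a species you have wrongly cleared. Carboxy-PTIO can spare plasmid yet cause around 60% comet damage in lymphocytes on its own, with no further change under plasma. Your tails might come from the reagent. This isn't universal, as other cell types and endpoints can show no harm or some benefit, so settle it at your bench.

1. Before anything else, incubate your lymphocytes with each scavenger and its solvent while the device stays off. Copy your usual concentration, embedding, timing and temperature, and include buffer and a positive control.
2. If a reagent raises the baseline, use less or incubate more briefly, and verify that it still protects plasmid. Otherwise, replace it. Don't subtract the excess, because a high, flat response would look fully protective.
3. With clean baselines, compare scavenger and vehicle from zero through several nonsaturating treatment times, on three independent occasions.
4. Corroborate the attribution with unrelated scavengers or direct measurements, then test candidate gases on cells without additives.

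For now, your design file should list nitric oxide's contribution as undetermined, with reagent damage as a possible confounder.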